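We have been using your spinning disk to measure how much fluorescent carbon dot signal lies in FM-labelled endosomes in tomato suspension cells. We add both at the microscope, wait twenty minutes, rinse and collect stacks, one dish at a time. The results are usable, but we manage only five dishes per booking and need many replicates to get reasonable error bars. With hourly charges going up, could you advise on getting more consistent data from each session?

Move the staining to the bench and stagger the dishes, since most of your booking currently pays for incubation. Start a dish every eight minutes, beginning about twenty minutes before your session, so each is ready as the last comes off. That should give you about seven dishes an hour. If imaging and changeover take longer, widen the interval.

Keep the twenty-minute incubation, rinses and delay before imaging identical, because FM dyes keep moving towards the vacuole after washing. Use one staining mix, cells at the same density and age after subculture, and a bench at the microscope's temperature. A colleague doing the rinses helps, as do poly-L-lysine-coated dishes if cells drift.

Save one acquisition preset, choose fields in the FM channel, and take three or four short stacks per dish. Afterwards, make an endosome mask from the FM signal and measure the background-subtracted carbon dot intensity inside it. Include a dots-only dish, since their broad emission can leak into that mask.

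Before booking more time, compare the variation between dishes and between days in your existing data. If days dominate, shorter sessions with independent cultures will help most. Run every treatment in each session, in random order, and include day as a block in the analysis.

If overlap stays low or erratic, the dots and FM dye may be crossing the wall at different rates. Try loading a few dishes with both on ice for about 45 minutes, which pauses uptake while they diffuse in, then warm each for twenty minutes. Check that your cells recover from chilling.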